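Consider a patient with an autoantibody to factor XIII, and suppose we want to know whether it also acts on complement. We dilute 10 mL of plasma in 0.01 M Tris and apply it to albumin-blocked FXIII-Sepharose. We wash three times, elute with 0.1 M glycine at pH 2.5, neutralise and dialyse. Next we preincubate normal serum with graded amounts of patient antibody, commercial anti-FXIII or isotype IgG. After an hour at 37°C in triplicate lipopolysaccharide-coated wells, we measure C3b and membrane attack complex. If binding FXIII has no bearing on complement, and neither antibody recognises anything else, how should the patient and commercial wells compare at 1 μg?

Only the patient antibody has come from plasma on our column, and loading in dilute Tris can favour nonspecific sticking, so we might wonder whether some C3 or factor H has come with it. To matter, that passenger would have to be substantial beside what the normal serum already supplies. Each microlitre of serum contains roughly 1 μg of C3 and a few tenths of a microgram of factor H, and a well in this kind of assay typically receives one to several microlitres.

Even if we allow a generous 5% contamination by either protein after blocking and three washes, 1 μg of antibody brings only 50 ng. That is at most about a twentieth of the C3 already present, or a few percent to roughly 15% of the factor H. Any C3 would also have been exposed to pH 2.5, which is unlikely to leave it fully active. We would expect such additions to make little difference beside the ordinary scatter between wells.

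We therefore expect the patient and commercial wells to give essentially the same C3b and membrane attack complex signals at 1 μg, both close to the isotype control. The lipopolysaccharide will activate complement as usual, whether or not the FXIII in the serum has antibody attached. A clear, dose-dependent departure confined to the patient antibody would give us reason to think that it does something beyond binding FXIII.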